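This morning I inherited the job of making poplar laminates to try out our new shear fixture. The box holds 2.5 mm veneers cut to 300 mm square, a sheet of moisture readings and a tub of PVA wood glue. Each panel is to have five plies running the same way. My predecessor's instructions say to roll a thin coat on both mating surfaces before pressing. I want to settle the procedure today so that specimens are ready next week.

I will coat both surfaces thinly and close each joint while the glue is still wet. I would keep one face untreated if I were hot-pressing with only citric acid, because paired coatings can then make poplar delaminate. My tub contains PVA, which forms its own film as water leaves and benefits from wetting both sides. The inherited instructions can therefore stand. I will multiply the label's spread per joint by 0.09 m², put half on each face, press as directed and wait for full strength before testing.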